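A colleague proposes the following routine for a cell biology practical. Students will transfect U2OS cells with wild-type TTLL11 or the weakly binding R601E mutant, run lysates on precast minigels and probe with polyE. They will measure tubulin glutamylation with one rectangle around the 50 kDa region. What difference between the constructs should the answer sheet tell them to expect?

Expect less tubulin glutamylation with R601E, but that rectangle might understate the drop. In HEK293T cells, this mutant retains an unidentified polyE band between α- and β-tubulin while tubulin staining falls markedly. Whether U2OS cells do the same needs checking before the class. Pilot the experiment on a gel that separates the subunits, identify each with its own antibody, and confirm that both lose polyE signal with the mutant. Then write the answer sheet from those two bands, and have students omit anything lying between them.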